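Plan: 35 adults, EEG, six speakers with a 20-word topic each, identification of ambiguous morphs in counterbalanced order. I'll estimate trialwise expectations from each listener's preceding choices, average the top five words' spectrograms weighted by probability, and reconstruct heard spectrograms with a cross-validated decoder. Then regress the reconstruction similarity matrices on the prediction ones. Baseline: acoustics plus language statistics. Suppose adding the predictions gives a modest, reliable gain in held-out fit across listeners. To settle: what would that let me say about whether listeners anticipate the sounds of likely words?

Let's imagine our conclusion proved wrong and trace it backwards. Could the five-word cutoff be responsible? We weight by probability, so the omitted words individually contribute least. To overturn the result, they would have to reverse the predicted pattern, whereas they will more likely smooth it. Truncation could cost us sensitivity or alter the effect size, but it is unlikely to manufacture a held-out gain. We just couldn't claim that listeners consider exactly five candidates.

Could the predictions instead be standing in for stable properties of the words? That would require shared structure that survives our acoustic and language baseline. We have controlled the obvious sources, counterbalanced the order and used only preceding choices, so the current response cannot leak in. Some residue is possible, and shuffling predictions among presentations of the same morph would show whether the gain depends on the listener's current expectation.

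We could reasonably say that the result supports listeners using expectations about the sounds of likely words, with a modest influence on how ambiguous speech is represented beyond the modelled acoustics and language statistics. We would need the coefficient's sign to distinguish attraction from repulsion, and evidence from before word onset to say those sounds were activated in advance.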